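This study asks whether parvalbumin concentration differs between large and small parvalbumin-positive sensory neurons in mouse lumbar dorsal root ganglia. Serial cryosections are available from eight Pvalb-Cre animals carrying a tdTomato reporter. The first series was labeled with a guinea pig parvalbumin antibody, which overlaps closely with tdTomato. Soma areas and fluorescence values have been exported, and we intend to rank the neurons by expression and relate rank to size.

Ranking will wait until another series has been co-labeled with the guinea pig antibody and an independent rabbit antibody. Reporter overlap verifies cell identity, but correctly identified neurons can look faint with one reagent and intense with another. Because tdTomato runs from a separate promoter, its brightness cannot verify levels.

1. We will titrate both reagents, stain with each alone to assess competition, and reverse the dyes.

2. Using tdTomato solely for outlines, we will obtain background-corrected mean signals, divide each by its field median, and take log2 of the guinea pig value over the rabbit value in clearly positive neurons. A shift of one between size classes represents a twofold conflict.

3. We will cross-tabulate intensity thirds and estimate the size effect separately for each reagent, treating animals as replicates. Both estimates must point the same way and differ little compared with the effect.

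4. Otherwise, we will favor neither, report antibody-dependent labeling, and seek an antibody-free protein measurement.

These precautions rest on sparse evidence and have not been formally validated.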